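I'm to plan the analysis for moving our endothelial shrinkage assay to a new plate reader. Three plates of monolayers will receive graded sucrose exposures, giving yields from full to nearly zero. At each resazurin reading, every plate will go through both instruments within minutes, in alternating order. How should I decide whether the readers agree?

Damage produced by a single agent always makes me pause, because its side effects can be mistaken for the stress it was meant to impose. Sucrose can injure these monolayers more than NaCl of equal nominal osmolality. The evidence across labs is mixed, so anyone setting a shrinkage limit should check with matched series.

That mistake requires attributing the damage to something, though, and I'm only comparing two measurements of the same well. Extra injury from sugar may well occur, but both readers will see the same dye regardless. Sucrose alone will do. I'll calculate each well's yield on each instrument, plot the difference against the mean, and look for bias across the range.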